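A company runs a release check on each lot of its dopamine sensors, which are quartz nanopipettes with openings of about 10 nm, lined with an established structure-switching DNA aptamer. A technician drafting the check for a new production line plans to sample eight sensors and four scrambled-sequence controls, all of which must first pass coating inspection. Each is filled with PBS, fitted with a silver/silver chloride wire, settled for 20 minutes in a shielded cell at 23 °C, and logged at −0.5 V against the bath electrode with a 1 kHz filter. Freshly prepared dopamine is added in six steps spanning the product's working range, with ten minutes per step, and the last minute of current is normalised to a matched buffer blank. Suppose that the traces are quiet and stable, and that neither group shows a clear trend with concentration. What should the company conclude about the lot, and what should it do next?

Quiet traces show that the pipettes conduct and the electronics are stable, but they do not show that this check can detect a working sensor. Scrambled controls should be flat whether the test works or not, and nothing in the run is known to respond.

Dopamine oxidation is a weak explanation, because fresh solutions should retain enough activity to give some trend within an hour. Slow binding is also unlikely with ten minutes per step. Coating inspection argues against missing DNA, although it cannot establish that the aptamer still folds and switches, so a manufacturing fault remains possible.

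The less obvious risk is the single voltage. An established aptamer brings reliable binding, but the signal arises only when its change of shape alters charge and ion flow at the tip. A charged conical pore rectifies, with ions accumulating under one polarity and depleting under the other. Reading at a fixed bias works when that bias has been chosen on the responsive part of the current-voltage curve, and nothing stated establishes this for −0.5 V on the new line's tips. Binding could change the positive branch substantially while leaving the negative one almost still, and normalising to buffer would not recover the missing signal. This is plausible rather than certain, since inactive sensors would give the same traces.

The company should hold the lot as untested, neither rejecting nor releasing it. It should repeat the dopamine series with slow sweeps from −0.5 to +0.5 V, running retained sensors from an accepted lot beside fresh samples and scrambled controls. If old and new sensors respond comparably and specifically at some bias, that bias belongs in the release check. If only the old ones respond, the new lot is probably faulty, and if neither does, the test setup needs attention before any verdict.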